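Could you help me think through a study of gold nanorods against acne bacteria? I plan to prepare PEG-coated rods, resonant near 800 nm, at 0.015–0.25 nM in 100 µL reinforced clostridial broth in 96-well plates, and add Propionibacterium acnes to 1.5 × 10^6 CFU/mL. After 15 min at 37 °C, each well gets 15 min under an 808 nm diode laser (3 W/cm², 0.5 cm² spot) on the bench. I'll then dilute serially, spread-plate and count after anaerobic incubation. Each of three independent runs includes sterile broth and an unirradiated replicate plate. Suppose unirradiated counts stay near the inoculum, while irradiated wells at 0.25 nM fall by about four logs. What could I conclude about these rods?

I'll follow the cells, starting with about 150,000 per well. They meet oxygen during mixing and on the bench, but P. acnes is aerotolerant, and the steady unirradiated counts argue against losses to air, dark toxicity or pipetting.

Next comes roughly 1 W of light across each well. Could that kill without rods? Bacterial porphyrins barely absorb at 808 nm, and 3 mm of broth should capture only around 1%, warming it a few degrees. Four logs would need something like 55–60 °C. Typical rods at 0.25 nM could absorb roughly half the light, enough to get there.

During sampling, evaporation would concentrate cells, slightly hiding killing. Heated cells might clump or stay on the plastic, but mimicking this result would mean losing 99.99% of colony-forming units that way, which seems implausible. Some injured cells may fail to grow on agar, so the final number measures culturable survivors.

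I would conclude that the rods show little toxicity alone over this exposure, but at 0.25 nM enable about 99.99% killing under the laser, most likely by heating the broth. A rod-free irradiated well and a temperature reading would document that attribution. The result would not establish selectivity for bacteria or safety on skin.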